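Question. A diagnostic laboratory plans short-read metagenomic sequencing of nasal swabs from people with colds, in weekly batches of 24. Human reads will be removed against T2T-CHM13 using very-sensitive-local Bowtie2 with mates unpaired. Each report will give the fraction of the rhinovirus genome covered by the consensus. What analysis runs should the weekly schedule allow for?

Model answer. An aggressive clean-up precedes the measurement, which matters when a result hangs on a few pieces of evidence that might be swept away. Bacterial richness is such a result. These settings can erase around two-thirds of the species that Sylph reports from nasal swabs, although whether those species are real is unsettled.

The endpoint here, though, is viral consensus coverage. This filter typically removes very few viral reads, and coverage is essentially the same as with default filtering.

One filtering run per batch is enough. The laboratory should remove human reads as planned, retain pairs with both mates surviving, build each consensus and report its coverage.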